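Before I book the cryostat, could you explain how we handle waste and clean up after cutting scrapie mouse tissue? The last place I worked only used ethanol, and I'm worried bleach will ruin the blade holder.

Ethanol won't do here, as it doesn't inactivate prions and can fix them onto steel. You're right that bleach corrodes the holder, so I'd use disposable blades and a dedicated holder, treated with sodium hydroxide if it's all stainless steel. Hydroxide attacks aluminium, including anodised parts.

Before booking, ask the biosafety officer for our local procedure and whether there's a designated prion cryostat, since the chamber can't be fully decontaminated. The usual routine is:

1. Wear a disposable gown, eye protection and double gloves, with cut-resistant gloves for blade changes. Line the chamber and waste tray with foil beforehand, which saves most of the cleaning.
2. After cutting, lock the handwheel and use forceps to put the blade in a prion sharps bin.
3. Collect trimmings while they're still frozen, without using the vacuum. Double-bag them with the foil, wipes and gloves for incineration.
4. Let the holder and tools warm up, wipe off debris, and soak compatible parts for an hour in 2 M sodium hydroxide. Rinse well, dry completely and oil moving parts before refitting.
5. Keep bleach-tolerant surfaces wet for an hour with fresh hypochlorite at 20,000 ppm available chlorine (two parts 5% bleach to three parts water), then rinse. Do this at room temperature.
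6. Collect liquids and rinses for the approved prion waste route. Never autoclave bleach or mix it with ethanol or acid.

If the holder contains aluminium, keep it labelled for prion use only, wipe it with detergent and treat it as permanently contaminated. Your slides also remain infectious, even after fixation.

If the only cryostat is shared with clean work, consider paraffin sections instead. Treating fixed tissue with at least 96% formic acid for an hour before processing greatly reduces infectivity and suits PrP immunostaining.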